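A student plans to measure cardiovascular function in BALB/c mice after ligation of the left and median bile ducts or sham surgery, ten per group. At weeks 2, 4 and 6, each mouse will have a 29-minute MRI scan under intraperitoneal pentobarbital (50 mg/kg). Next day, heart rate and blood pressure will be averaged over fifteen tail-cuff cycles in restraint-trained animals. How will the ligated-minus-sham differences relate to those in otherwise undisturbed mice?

A tail cuff detects the return of blood flow or volume in the tail as cuff pressure falls. Its readings therefore reflect arterial pressure and pulse, but also tail perfusion, temperature and arousal. The question is whether the procedure could alter these unequally, creating a difference even if ligation had no cardiovascular effect.

Pentobarbital is the obvious candidate because it depresses circulation and is cleared by the liver. Ligated mice may well sleep longer. However, its half-life in mice is roughly an hour or less, and the right and caudate lobes still drain and can enlarge to compensate. Even with a threefold slowing, only about half a percent would remain after 24 hours. Meaningful sedation would require something closer to liver failure than this partial obstruction usually causes. Three doses spaced a fortnight apart will not accumulate, and are unlikely to add appreciable liver injury or sustained enzyme induction. Cooling during a longer sleep should also have resolved by the next day, provided the mice are warmed during recovery.

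Restraint and tail perfusion are the other consideration. Restraint raises heart rate and pressure, while a cold, constricted tail gives weak signals. Training and a consistently warmed platform make these influences largely common to both groups. If ligation did nothing, both groups would be expected to show similar, somewhat elevated readings. A small difference in stress response could matter for an effect of a few mmHg, but that is already near the method's resolution.

The ligated-minus-sham differences should therefore approximate those in otherwise undisturbed mice, in both direction and rough size. Absolute values will be those of awake, restrained animals, but the previous day's anaesthesia and scan are unlikely to distort the comparison materially.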